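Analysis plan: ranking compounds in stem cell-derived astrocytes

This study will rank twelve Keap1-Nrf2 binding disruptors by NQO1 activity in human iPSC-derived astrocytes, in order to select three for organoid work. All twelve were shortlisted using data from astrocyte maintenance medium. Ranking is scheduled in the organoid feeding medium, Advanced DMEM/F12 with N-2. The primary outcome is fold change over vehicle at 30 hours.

Medium qualification will precede ranking, because Advanced DMEM/F12-based medium can itself activate astrocytic Nrf2, leaving effective compounds near 1-fold regardless of replication. This is unverified in iPSC-derived cells.

We will therefore test vehicle and 10 nM CDDO-Me in maintenance medium, feeding medium and Neurobasal/B-27. Vehicle activity well above the maintenance level, with little further induction, will be treated as probable saturation. In that event we will replace the base, starting with Neurobasal/B-27, before withdrawing any supplement. Sample size will be fixed only after a low baseline and preserved induction are confirmed under the final conditions.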